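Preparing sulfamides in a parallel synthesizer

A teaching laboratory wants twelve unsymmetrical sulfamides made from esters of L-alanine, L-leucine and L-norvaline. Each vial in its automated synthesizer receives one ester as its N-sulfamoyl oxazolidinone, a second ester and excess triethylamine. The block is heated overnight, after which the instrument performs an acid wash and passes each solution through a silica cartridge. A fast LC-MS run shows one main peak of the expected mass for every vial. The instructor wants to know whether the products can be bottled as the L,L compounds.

Labelling these bottles L,L could pass off mixtures as single compounds. Prolonged heating with base can invert either α-carbon, probably by removing and returning its proton. The resulting diastereomer has the same mass, survives the acid wash and may well travel with the product through both cartridge and fast gradient.

For independently inverted fractions p and q, its share is p(1−q) + q(1−p). Inverting a tenth of each centre therefore gives 18%, and complete scrambling gives half.

The most useful change is to keep heat and base in separate operations.

1. Make the first ester hydrochloride about 2 M in acetonitrile. Add 3.3 equivalents of sulfuryl chloride, with no base, and hold between 60 °C and reflux for 24 hours. Use a hood and vent through an acid-gas trap.
2. Evaporate, stir with ether for an hour, filter and concentrate. Carry this sulfamoyl chloride straight on.
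3. Dissolve it at about 0.14 M in dichloromethane with 1.1 equivalents of the second ester hydrochloride. Chill in ice, then add about 1.3 equivalents of triethylamine. Full neutralization requires about 2.1, so add more in the cold if the reaction stalls.
4. Stir for 30 minutes at room temperature, wash with 1 M hydrochloric acid and brine, and chromatograph.

Examine crude and purified samples for paired α, β and carbonyl carbon signals, some of which may overlap. Obtain the ratio from resolved methoxy or NH proton signals or by HPLC. Prove the separation by adding a reference made with one D partner. LC-MS identifies symmetrical byproducts, while enantiomeric purity needs chiral HPLC.

Evidence for the scrambling is thin and concerns aspartate and glutamate derivatives, so measure every product, whichever route made it. Before extending the set to sulfur-containing or electron-rich aromatic side chains, test their tolerance of sulfuryl chloride on a small scale. Where the oxazolidinone is unavoidable, minimize base, heat and time, and track the ratio in aliquots.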